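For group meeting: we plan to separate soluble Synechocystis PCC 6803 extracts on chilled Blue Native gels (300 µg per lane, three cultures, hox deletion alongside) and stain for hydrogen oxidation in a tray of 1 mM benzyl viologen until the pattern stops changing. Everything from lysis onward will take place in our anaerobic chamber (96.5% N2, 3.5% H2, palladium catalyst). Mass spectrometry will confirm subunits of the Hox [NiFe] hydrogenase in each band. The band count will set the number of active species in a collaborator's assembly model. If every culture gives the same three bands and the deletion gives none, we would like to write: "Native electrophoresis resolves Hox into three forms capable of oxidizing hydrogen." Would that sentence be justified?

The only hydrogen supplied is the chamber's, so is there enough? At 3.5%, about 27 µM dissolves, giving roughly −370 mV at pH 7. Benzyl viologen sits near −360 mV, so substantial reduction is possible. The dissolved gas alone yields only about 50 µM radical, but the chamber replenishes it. Replenishment only holds the concentration at 27 µM, though, about a thirtieth of what pure hydrogen gives. Since the band count will fix the number of species in a model, a missing band is as damaging as a false one. I would be assuming that every assembly of Hox works at this concentration, yet subunit composition could alter both its use of hydrogen and how readily hydrogen reactivates it. A pattern that has stopped changing would only show what can stain under this gas, and replicate cultures would share the same limit.

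Whether any form really drops out is beyond calculation. It took experiment to show that one can, and that the casualty may be a major band under pure hydrogen rather than a faint one. Why it happens is unresolved, and the comparisons are only qualitative.

The result would therefore support at least three active forms at 3.5% hydrogen, and the sentence overstates it. I would do the inventory in a sealed vessel of anoxic stain kept under 100% hydrogen, gassed somewhere safely vented. A second gel in the chamber tray, with the same load and staining time, will reveal which bands need the higher pressure. Only then would I pass on a number.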